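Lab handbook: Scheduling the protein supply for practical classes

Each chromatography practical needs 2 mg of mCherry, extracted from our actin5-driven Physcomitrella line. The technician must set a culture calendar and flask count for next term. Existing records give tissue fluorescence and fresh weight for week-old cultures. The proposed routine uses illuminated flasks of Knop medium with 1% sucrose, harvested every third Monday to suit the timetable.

1. Remove sucrose from the routine, and add no glucose. At 1%, either can wipe out most of the product within three weeks, which week-old samples may not reveal.
2. Run three flasks with 10 µM 1-naphthaleneacetic acid and three without. This auxin can increase product. Ignore caulonema counts, because sugar raises those too.
3. Measure mCherry through day 21, since this guidance rests on one line and your peak may come earlier.
4. Schedule harvests at peak yield per flask (product per gram × fresh weight). Divide 2 mg by that yield and round up, allowing for extraction losses.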